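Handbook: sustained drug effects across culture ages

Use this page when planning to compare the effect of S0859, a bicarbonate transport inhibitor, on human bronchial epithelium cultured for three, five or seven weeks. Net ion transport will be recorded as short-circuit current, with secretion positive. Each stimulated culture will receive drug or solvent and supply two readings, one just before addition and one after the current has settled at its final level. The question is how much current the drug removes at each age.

S0859 briefly pushes current upward in human bronchial cultures before it falls. That matters when a decay curve is fitted from the moment of addition, because the curve then spans two opposing responses. Here, one reading precedes the rise and the other comes from the stable plateau after it, so the ordinary calculation applies.

1. Average the current over the same length of time for each reading. Averaging reduces noise, and equal windows treat all cultures alike.

2. Subtract the final reading from the initial one. A positive difference then means that secretion has fallen.

3. Divide by the exposed area of epithelium, so that the result is in µA/cm² and does not depend on insert size.

4. Subtract the mean change in solvent-treated cultures of the same age. This allows for drift and for the solvent itself.

5. Summarize the results by donor and age, because cultures from one donor are not independent biological replicates. Report these drops as the sustained inhibition.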